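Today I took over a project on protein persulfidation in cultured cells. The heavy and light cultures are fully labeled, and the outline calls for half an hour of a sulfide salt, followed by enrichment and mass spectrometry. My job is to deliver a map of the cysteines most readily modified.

A map of susceptible sites needs a treatment that modifies them, so the donor is my biggest decision. Sulfide cannot react directly with reduced thiols to make persulfides, whereas polysulfide can. Cells may still respond to the salt, but half an hour could leave nearly all my ratios unchanged, even if polysulfide or a few hours of GYY4137 would lift most of them.

I shouldn't assume failure either. Results differ from lab to lab, and some cells show clearly higher total persulfidation after 1 to 24 hours with sulfide salts. What accounts for that difference is untested.

I'll therefore run a small trial of the salt beside 200 μM Na₂S₄ for 30 minutes, with a vehicle partner for each. I'll scale ratios to the median of non-cysteine input peptides, because the eluate's own median rises with an effective donor. I'll judge success by the shift, since even untreated cells give many identifications.

Provided Na₂S₄ works, it becomes my main mapping treatment. If nothing shifts, I'll go back over the reagents, capture, and normalization.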